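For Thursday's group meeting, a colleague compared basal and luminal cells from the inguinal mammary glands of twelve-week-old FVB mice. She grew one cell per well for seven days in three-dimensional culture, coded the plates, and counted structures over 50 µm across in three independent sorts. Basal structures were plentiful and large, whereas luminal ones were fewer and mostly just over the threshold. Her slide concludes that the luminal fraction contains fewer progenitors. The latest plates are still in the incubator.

The luminal structures crowd against the size threshold, which suggests that more clones lie beneath it. A population making small clones can lose about half its productive wells this way. Coding plates and repeating sorts cannot help, since the same kind of clone is missed each time.

She should keep the latest plates unfixed, note the day 7 scores, and harvest each well individually, whether or not it shows anything. After dissociation with dispase and trypsin, each harvest goes onto irradiated fibroblasts in colony medium with serum, EGF and 10 µM Y-27632, at 5% oxygen. Small and unseen clones are plated whole, and large ones are diluted. Any epithelial colony 6–7 days later makes the source well positive.

The slide then needs two panels. One shows positive wells over assayed wells. The other shows the median and spread of clone outputs, each calculated as colonies over the fraction plated. The gap may turn out to lie mainly in the second. Until then, her conclusion should say only that luminal cells formed visible organoids less often.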